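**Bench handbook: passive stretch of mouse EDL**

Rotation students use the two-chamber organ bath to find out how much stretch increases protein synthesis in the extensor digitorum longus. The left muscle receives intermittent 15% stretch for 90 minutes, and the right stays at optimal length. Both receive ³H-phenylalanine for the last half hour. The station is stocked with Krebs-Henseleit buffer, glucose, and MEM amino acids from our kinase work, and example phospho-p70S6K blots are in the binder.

The stocked buffer was chosen for signaling, but this assay measures synthesis.

1. Fill both chambers with high-glucose DMEM throughout, because supplemented Krebs can leave incorporation flat while mTOR is activated.
2. Do not improvise an enriched buffer, because the helpful DMEM component is unidentified.
3. Verify in a few pairs that stretch raises incorporation. Phosphorylation cannot establish this, and the advice rests on one laboratory's experience.
4. Rerun the signaling controls in DMEM, because the binder's blots describe a different bath.
5. If only phosphorylation rises, inspect the medium first, since extra mice will not correct it.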